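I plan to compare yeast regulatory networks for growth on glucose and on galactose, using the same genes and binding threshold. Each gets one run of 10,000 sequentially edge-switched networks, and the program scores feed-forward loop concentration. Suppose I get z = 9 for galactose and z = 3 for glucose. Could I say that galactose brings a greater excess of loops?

Look at where the denominators of those scores come from. Each is the scatter within one run, which omits anything that stays fixed during that run. People ranking protein simulation models meet this when repeats on one protein give a confident winner, although variation between proteins can outweigh the lead.

In your case, what stays nearly fixed may be much of the wiring. Each random network is a modification of the previous one, and a chain can dwell among close relatives. That tends to shrink the spread and inflate z. A gap as large as yours can arise between reruns on the very same network, so you could be crediting the sugar for an effect of the seed.

Run at least four differently seeded chains per condition, save all counts, and compare histograms, means and standard deviations. If chains disagree, use more switches before and between samples. If that doesn't help, leave the comparison unresolved.

Also, concentration is the loops' share of connected triples. Randomization changes the number of triples, so share and count can point in opposite directions. For an excess of loops, compare fold enrichment in counts, giving each condition's range across chains.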